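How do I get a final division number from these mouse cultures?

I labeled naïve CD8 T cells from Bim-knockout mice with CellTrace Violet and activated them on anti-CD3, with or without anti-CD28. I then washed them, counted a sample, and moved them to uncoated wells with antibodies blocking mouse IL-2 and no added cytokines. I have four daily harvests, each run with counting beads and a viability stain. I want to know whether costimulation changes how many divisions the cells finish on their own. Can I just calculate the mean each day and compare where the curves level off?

Your cells lack Bim, the main trigger of apoptosis in T cells deprived of cytokines. They should persist through four days of blockade, so yes, go ahead with the usual analysis.

Blocking IL-2 without supplying any cytokine causes trouble when the cells die before their division curve flattens. That happens with briefly activated human naïve T cells, and it leaves the late means resting on very few survivors. The remedy there is to include about 30 U/mL IL-2 alongside anti-IL-2 and anti-CD25, which supports survival with essentially no extra division. Your genotype already provides that protection. Adding IL-2 would gain you little and would require fresh validation with mouse cells and antibodies.

1. Gate live, single CD8 cells and assign generations, locating generation zero with an undivided, labeled control.
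2. Use the counting beads to convert the events in each generation i to an absolute number per well, N_i.
3. Calculate the cohort number, C_i = N_i/2^i. A founder that divides three times leaves eight descendants, and this correction stops it from counting eight times.
4. Plot ΣC_i against time, relative to the sample taken after washing. This is the routine survival readout, and it should stay fairly level.
5. Calculate mean division number for each well as Σ(i × C_i)/ΣC_i.
6. Take the maximum over time for each mouse and stimulus. Confirm that the curve has flattened and that the dimmest peaks remain distinct from autofluorescence. Otherwise, report the value as a lower bound.
7. Compare the maxima with and without anti-CD28, pairing the conditions within each mouse.

The paired difference estimates how many extra divisions costimulation programs. State the genotype when you report it, since the survival curves will not represent wild-type cells.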